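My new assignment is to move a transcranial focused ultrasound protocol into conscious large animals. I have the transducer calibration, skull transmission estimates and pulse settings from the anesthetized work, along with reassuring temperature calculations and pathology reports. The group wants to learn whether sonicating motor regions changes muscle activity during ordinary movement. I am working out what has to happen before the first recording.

These reports address injury, but they cannot tell me whether a conscious animal will stay calm. It may shake its head or move abruptly even with little heating and a low duty cycle. Perhaps it feels the beam on its scalp, though nobody knows for certain.

I therefore need a tolerance session for every animal. I will try about ten seconds of suppressive pulsing, or five excitatory bursts, treating each scheme separately. Any reaction means turning the intensity down and trying again until there is none. I will log the final free-water intensity times skull transmission as that animal's brain dose.

For sheep at 250 kHz, I would pencil in a third of the old setting, around 5 W/cm². The evidence is sparse, so each animal's behavior will overrule that guess.

Then I must show that the reduced dose does something. I will randomize filmed on-target, equal-intensity off-target and no-ultrasound sessions, recording muscles bilaterally. Successful suppression would be a reversible contralateral drop of a few percent, seen only on target.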